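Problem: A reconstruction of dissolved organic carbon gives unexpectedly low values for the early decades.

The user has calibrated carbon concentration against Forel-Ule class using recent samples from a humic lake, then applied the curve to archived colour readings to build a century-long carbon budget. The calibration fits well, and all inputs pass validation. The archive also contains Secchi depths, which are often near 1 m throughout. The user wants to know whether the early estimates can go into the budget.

Likely cause: Early observers may have had only the Forel classes (1-11), without the Ule classes (12-21). Brown water then received plausible but low scores, which convert to too little carbon. Refitting the curve cannot recover the true colours.

Action: Filter to shallow Secchi depths, initially 2 m or less, and look year by year for classes above 11. Where they are nearly absent despite being common in comparable later samples, withhold the whole period from the reconstruction. Do not wait for a documented equipment change. Start the budget once high classes occur consistently.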